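Whenever you divide by a reference, you inherit everything that reference does differently from your signal. Repeating the measurement won't average that away.

Think of a plant hormone sensor, in which one fluorescent protein is degraded and another stays as the yardstick. In the middle of the Arabidopsis shoot tip, their ratio can sag even in a nondegradable version. The cause is unknown, but imaging more plants just makes the misleading sag more convincing.

Or think of expressing phosphorylated AKT as a fraction of the total kinase. Many hours with certain inhibitors can shrink that total, and again we don't know why. Every replicate blot can then agree on an inflated figure.

Now for a budgeting question.

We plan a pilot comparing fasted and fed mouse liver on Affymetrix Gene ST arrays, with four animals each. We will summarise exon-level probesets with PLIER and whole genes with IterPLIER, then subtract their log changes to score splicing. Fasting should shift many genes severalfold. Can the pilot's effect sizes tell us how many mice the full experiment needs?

Our yardstick is the gene estimate. If it swings more widely than the exons, induced genes will show false skipping and repressed genes false inclusion. Those effects could be large and consistent, so we might order too few mice for real splicing changes, and replicate the artefact beautifully.

On human exon arrays, IterPLIER is known to swing further than PLIER. With another species and array design, we have grounds to check. Before any power calculation, plot the pilot's splicing indices against gene fold change, looking for a negative slope. Summarise both levels with RMA and plot again, when the correlation should be near zero. Once it is, use those effect sizes and variances to set the number of mice.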